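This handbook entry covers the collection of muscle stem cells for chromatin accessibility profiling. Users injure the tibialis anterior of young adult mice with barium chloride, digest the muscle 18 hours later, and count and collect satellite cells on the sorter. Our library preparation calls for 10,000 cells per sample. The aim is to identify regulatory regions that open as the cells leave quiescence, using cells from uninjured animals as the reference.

1. **Use 10 µL of 1.2% barium chloride for every injury.** This choice matters most. Even this amount costs about half the satellite cells by 18 hours. The familiar 50 µL destroys considerably more and delays division, so libraries would represent a smaller, lagging population. Both volumes support later regeneration, which therefore cannot justify a dose for early sampling.

2. **Deliver it with a microsyringe and 30-gauge needle, under anaesthesia with analgesia.** Inject lengthwise over about ten seconds while drawing the needle back, and wait briefly before removing it. This customary technique is intended to spread the liquid and reduce leakage.

3. **Run a pilot at 18 and 48 hours with uninjured controls.** Calculate the remaining fraction as cells per injured muscle divided by cells per uninjured muscle. The evidence for 10 µL is limited and does not establish an optimum, so local counts are needed.

4. **Verify the loss by Pax7 staining.** Sections distinguish missing cells from poor extraction. Around a third to a half should remain at 18 hours. Review delivery if you find far fewer.

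5. **Inspect several levels of the muscle.** Small injections can miss patches, whose resting cells dilute the activation signal. Correct the needle track first, because extra volume sacrifices cells.

6. **Divide cells required by a conservative yield to set the pool size.** Yields vary widely, so assume about 1,800 per muscle until the pilot is complete. Here, 10,000 divided by 1,800 rounds up to six muscles per sample.

7. **Stain pilot samples for Ki67.** Roughly a fifth of satellite cells should be positive in the first two days, so a modest percentage is no reason to raise the dose. Ki67 marks cycling and does not prove that division has occurred.

8. **Record volume and absolute yield with each library.** The profiles describe survivors only, and readers need to know how many there were.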